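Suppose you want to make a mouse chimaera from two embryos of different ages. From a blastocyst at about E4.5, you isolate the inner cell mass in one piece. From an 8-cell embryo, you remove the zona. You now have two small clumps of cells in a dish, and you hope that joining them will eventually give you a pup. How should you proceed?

Most of you would press the epiblast against the host to help the cells mix. That leaves the donor's other face, the primitive endoderm, exposed. It stays on the surface where trophectoderm ought to be, and you get a blastocyst that can implant but fails before birth. So turn the donor around. Find the endoderm with a live reporter such as Pdgfra-H2B-GFP, and attach that side directly to the blastomeres. The host can then enclose the whole donor and supply the trophectoderm that the older cells can no longer make.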